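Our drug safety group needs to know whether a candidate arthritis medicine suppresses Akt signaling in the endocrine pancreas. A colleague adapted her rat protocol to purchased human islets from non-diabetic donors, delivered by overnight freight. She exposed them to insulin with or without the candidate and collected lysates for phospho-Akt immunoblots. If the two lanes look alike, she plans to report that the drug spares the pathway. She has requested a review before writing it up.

Matching lanes would be reassuring only if insulin had produced a response for the drug to inhibit. Transported human islets frequently respond poorly to insulin and IGF-1 regardless of donor health. Part of the reason is continuous mTOR/S6K1 feedback on IRS proteins, which interrupts the signal below the receptor. A real inhibitor could thus look harmless, even with more insulin. She should first restore the response and then challenge it.

1. Let the islets recover overnight at 37°C in CMRL-1066 containing 10% serum and about 5 mM glucose. Pick 150 into 1 mL for each treatment, without starving them.
2. Prepare vehicle, 100 ng/mL IGF-1, MSDC-0160, and IGF-1 plus MSDC-0160. This sensitizer activates AMPK and reduces mTOR activity. Try it at 10, 20 and 50 µM, and exclude lithium, which can prevent the rescue.
3. After 90 minutes at 37°C, wash the islets cold and sonicate them in lysis buffer with protease and phosphatase inhibitors.
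4. Calculate phospho-Akt/total Akt for Thr308 and Ser473, and divide by that donor's vehicle value. Adopt the lowest dose at which the combined treatment clearly surpasses both vehicle and IGF-1 at both sites.
5. Confirm that phospho-S6 (Ser235/236) declines against total S6, and reconsider the dose if it does not. Confirm also that LY294002 pretreatment, which inhibits PI3K, eliminates the Akt increase.
6. Repeat the combined treatment with and without the arthritis candidate in each donor. Loss of the restored signal is the evidence for inhibition.

Rapamycin is a poor substitute here because it is hard to reverse and can itself inhibit mTORC2, the kinase for Ser473.

Support for the rescue is thin, and experience elsewhere is mixed. She should measure its size in her own material and also try a short IGF-1 pulse after serum withdrawal. Should ligand alone give a dependable rise, she can test the candidate against that.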